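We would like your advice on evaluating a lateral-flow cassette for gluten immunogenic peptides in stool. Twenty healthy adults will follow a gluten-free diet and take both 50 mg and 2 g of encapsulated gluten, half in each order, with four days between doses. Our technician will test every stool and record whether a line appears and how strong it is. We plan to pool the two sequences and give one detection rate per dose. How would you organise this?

Keep the sequences apart until you have worked out which dose each line could belong to. By ELISA, these peptides often come and go after 2 g, and occasionally return at about a week following several negative days. Your cassette looks for the same peptides, so plan for the same behaviour. A blank cassette before the second dose does not prove clearance. Line strength will not help either, because late concentrations resemble those from a recent 50 mg.

1. Give everyone 50 mg first if random order is dispensable. Otherwise, try two weeks after the 2 g dose. At four days, the small dose's whole window lies inside the large one's.

2. Provide gluten-free food and collect urine to help identify slips. Mix each stool until uniform and run at least two portions. Some results will still alternate.

3. Test your interval, since none has been shown to suffice. Leave out the second dose for some volunteers, run all their stools through the days when it would have been scored, and confirm any line using a fresh portion. Confirmed lines on those days mean reviewing the diet and trying a longer interval. Make this group as large as you can, because a few people may include no one who rebounds.

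4. For each positive, write down the time since every dose taken so far. Borrow the tentative ELISA windows of 12 to 72 hours for 50 mg and 12 hours to eight days for 2 g.

5. When all the lines supporting a second dose also fall in the first dose's window, enter "indeterminate, possible carryover", regardless of blank cassettes in between.

6. Tabulate each dose by sequence, once with indeterminate cases as detections and once with them as non-detections.

If there are no indeterminate cases and the volunteers who skipped the second dose stay negative in its window, pool the sequences. Otherwise, show both calculations and take your main 50 mg estimate from those who received it first.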